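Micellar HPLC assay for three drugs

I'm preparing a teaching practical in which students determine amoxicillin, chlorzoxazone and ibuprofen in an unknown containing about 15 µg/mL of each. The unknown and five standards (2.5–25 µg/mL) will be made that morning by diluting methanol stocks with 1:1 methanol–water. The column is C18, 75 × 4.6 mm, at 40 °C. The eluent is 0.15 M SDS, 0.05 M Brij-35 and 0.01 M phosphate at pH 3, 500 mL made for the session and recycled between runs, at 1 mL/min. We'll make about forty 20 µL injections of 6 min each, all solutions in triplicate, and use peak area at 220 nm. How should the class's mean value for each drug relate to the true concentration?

Recycling returns everything you inject to the reservoir, so it is worth estimating the build-up. Forty 20 µL injections total 0.8 mL. At roughly 15 µg/mL, that adds about 12 µg of each drug to 500 mL, giving 0.024 µg/mL, or less than 0.2% of the unknown's concentration. This appears mainly as a slight background beneath the peaks. The added methanol is about 0.4 mL, or 0.08% of the eluent, which is far too little to shift retention appreciably. Four hours of running also passes only about half the reservoir volume through the column. Accumulation would have to be tens of times greater to matter in a class practical.

The other consideration is amoxicillin, whose β-lactam ring can be opened slowly by methanol or water. However, the standards and unknown are made on the same morning in the same solvent. Provided they come from the same stocks, any earlier loss affects both equally, and further loss should proceed at the same fractional rate. A bias would need appreciable decay between measuring the standards and measuring the unknown, which should be minor over this session, particularly with fresh stock and interspersed injections.

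The class mean for each drug should therefore be close to its true concentration of about 15 µg/mL, probably within a few percent, with no meaningful bias from recycling. The unknown lies well inside the calibration range and matches the standards in solvent, so pipetting and peak integration should account for most of the differences you see.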